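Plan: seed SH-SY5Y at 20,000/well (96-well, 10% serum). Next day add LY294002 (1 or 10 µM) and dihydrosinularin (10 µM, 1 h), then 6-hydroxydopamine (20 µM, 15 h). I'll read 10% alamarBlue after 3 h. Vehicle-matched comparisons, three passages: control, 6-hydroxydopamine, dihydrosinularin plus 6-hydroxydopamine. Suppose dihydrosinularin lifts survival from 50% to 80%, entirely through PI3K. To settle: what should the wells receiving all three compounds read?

AlamarBlue measures resazurin reduction, so its signal reflects both the number of living cells and their metabolic activity. If PI3K accounts for the entire 30-point rescue, fully inhibiting it should remove those 30 points. LY294002 has a half-maximal concentration of roughly one to a few micromolar, so 10 µM should block most signalling, whereas 1 µM should block only part.

The main alternative is that LY294002 lowers the signal independently, by slowing growth, reducing metabolism or killing cells. If protection had nothing to do with PI3K, the inhibitor would need to remove nearly 40% of the signal to bring 80% down to 50%. That is unlikely for a fairly dense SH-SY5Y culture in 10% serum, exposed for less than one doubling time. A rough expectation is little loss at 1 µM and up to 10 to 20% at 10 µM, which would leave PI3K-independent protection reading around 65 to 80%.

A related possibility is that losing basal Akt activity sensitises cells to 6-hydroxydopamine. This could push the combined wells somewhat below the toxin-only value, although it is more likely to be a modest offset than a collapse. The three listed comparisons do not measure either effect, so wells containing LY294002 alone and LY294002 plus toxin are worth including at both doses.

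The wells receiving all three compounds should read about 50% of control at 10 µM LY294002, close to toxin alone or slightly below it. At 1 µM they should show partial reversal, roughly 60 to 75%. Complete PI3K dependence would appear most clearly as dihydrosinularin giving no improvement over toxin plus 10 µM inhibitor.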